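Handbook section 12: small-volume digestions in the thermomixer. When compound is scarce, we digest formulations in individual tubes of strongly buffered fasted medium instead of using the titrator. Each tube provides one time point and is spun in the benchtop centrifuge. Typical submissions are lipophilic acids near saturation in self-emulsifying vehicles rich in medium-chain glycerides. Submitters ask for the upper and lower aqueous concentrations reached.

Nearly saturated medium-chain vehicles can briefly shed drug into dense oil and precipitate when digestion begins, whatever the vessel.

1. Take the upper tube just before enzyme addition, because drug in fine droplets counts as aqueous.
2. Stop the lower tube with lipase inhibitor about 5 minutes after enzyme addition, because later recovery can conceal the minimum.
3. Spin both identically and assay the supernatants, avoiding the drug-rich oil above the pellet.
4. Check the timing with extra tubes spanning 5 to 60 minutes, because it is established for few compounds.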